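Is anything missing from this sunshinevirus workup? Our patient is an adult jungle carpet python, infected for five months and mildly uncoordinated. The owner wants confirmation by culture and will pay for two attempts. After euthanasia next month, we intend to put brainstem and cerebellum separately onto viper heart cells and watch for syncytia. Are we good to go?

Both attempts rest on one assumption, that the part which works worst contains the most viable pathogen. In a longstanding infection that can fail, because lesions may persist where little is still replicating.

Your snake's incoordination probably does reflect brain lesions, perhaps partly immune-mediated. But on the limited evidence available, brain from such pythons doesn't yield sunshinevirus in culture, whereas swabs do, and liver and kidney often do. You risk handing the owner two negative reports on an infected animal.

Start taking weekly oral-cloacal swabs in buffered saline now, and keep a frozen portion of each. Pick the highest load by qPCR. Vortex and clarify that fluid, put it through a 0.45 µm filter, and culture it with antibacterial and antifungal cover. Keep the brain for histology, and spend your remaining attempt on clarified homogenate of pooled liver and kidney.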